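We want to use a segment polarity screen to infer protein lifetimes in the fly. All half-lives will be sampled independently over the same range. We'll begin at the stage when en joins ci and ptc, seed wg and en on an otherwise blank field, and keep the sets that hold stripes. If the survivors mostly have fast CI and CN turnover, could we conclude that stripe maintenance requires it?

Unequal sampling ranges could fake such a preference, but yours are identical. However, your filter includes a task that the embryo never faces, namely rebuilding regulators it already possesses. When a multistable model starts with that deficit, it selects for parameters that recover before a wrong decision becomes fixed, as well as for those that sustain the right one.

On a blank field, CN has to rise before WG activates en in the wrong place. In the usual scaled equations, short-lived species approach their working levels sooner. Fast turnover might therefore be enriched just for winning that contest, and you couldn't call it a requirement for maintenance.

Starting the ci and ptc products at zero can leave you with only about a sixth of the survivors you would otherwise have. Give each parameter set its own background instead. Solve the one-cell steady state of ci, CI, CN, ptc and PTC with EN and HH absent, using a root finder and several initial guesses. Put those values in every non-en cell, and repeat the screen on the same draws. If the enrichment comes from start-up, it should weaken, so base any claim about lifetimes on these survivors.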